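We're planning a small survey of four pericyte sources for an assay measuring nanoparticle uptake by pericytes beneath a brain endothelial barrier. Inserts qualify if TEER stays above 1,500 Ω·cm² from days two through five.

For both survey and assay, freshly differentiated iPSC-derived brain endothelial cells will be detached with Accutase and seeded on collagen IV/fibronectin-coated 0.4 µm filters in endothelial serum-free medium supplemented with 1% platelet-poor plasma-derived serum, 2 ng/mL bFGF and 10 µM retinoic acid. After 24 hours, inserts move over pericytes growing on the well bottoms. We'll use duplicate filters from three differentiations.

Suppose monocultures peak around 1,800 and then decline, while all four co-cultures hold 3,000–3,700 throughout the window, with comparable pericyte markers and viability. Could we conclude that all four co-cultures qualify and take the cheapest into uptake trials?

Our lowest co-culture reading is 3,000 Ω·cm² against a threshold of 1,500, so an error would have to double the apparent resistance to change the verdict. Could anything do that? A blank filter typically contributes around 100 to 200 Ω·cm², so even forgetting to subtract it leaves us well clear. Cooling and electrode placement can shift readings by tens of percent, but an assumed 30% inflation on top of a missed blank still leaves us above 2,100. These values are also plausible for retinoic acid-treated iPSC-derived cells.

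Next we ask whether the survey represents the assay. Duplicate filters from three differentiations give us three biological replicates, which is thin for ranking the sources. But we only need each to pass, and all do so throughout the window. Both stages use fresh cells with the same detachment, coating, medium and transfer, so there is no handling change to eat into our margin.

What about the declining monocultures? The co-culture benefit might not be specific to pericytes, since other cells could condition the medium too. That would matter for a claim about mechanism, but our criterion asks only whether the barrier holds. Comparable markers and viability also give us no reason to suspect that the cheapest source is a poorer pericyte preparation.

Could the spread in resistance matter for uptake? Going from 3,700 to 3,000 raises ionic conductance by about 23%, but junctions at either value should essentially exclude nanoparticles, so that gives us no reason to pay more. The sources might differ in endocytic activity, but we have not set out to select the most active one, and nothing suggests that price would track it.

That leaves delivery, which TEER does not measure. A particle of, say, 100 nm fits through a 400 nm pore, but it could aggregate or stick to the coating. This would affect all four sources, so it cannot change our choice, although it could make a low uptake signal hard to interpret.

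So yes, on those results we can conclude with high confidence that all four qualify, and take the cheapest forward. In the first uptake trial, we'll include a coated insert without endothelium above the pericytes to confirm that the particles can reach them and give a measurable signal.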